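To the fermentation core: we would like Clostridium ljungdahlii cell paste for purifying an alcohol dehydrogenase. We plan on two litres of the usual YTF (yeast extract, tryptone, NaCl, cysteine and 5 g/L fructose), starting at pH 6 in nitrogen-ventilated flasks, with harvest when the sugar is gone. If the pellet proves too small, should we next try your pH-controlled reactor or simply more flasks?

Both options keep a recipe whose minor nutrients have never been checked against demand. If one is scarce, performance stays low however good the equipment. Electrophysiologists meet this when a drug-rescued cystic fibrosis channel gives steady but small currents in phosphate-free saline, probably because phosphate helps the mutant open.

In your flasks, the extracts are the only real source of metals. The pellet will understate what the strain can make, and the falling pH will offer a convenient culprit.

For this organism, standard YTF runs short of iron, even though all the fructose gets used. We would first add 20 µM iron(II), as 8 mg/L ammonium iron(II) sulfate hexahydrate. Expect an OD near 2 in one day instead of about 1.2 in two, so move your harvest forward. We will run a plain flask alongside, whose CO₂ rate should level off with sugar remaining while the supplemented rate keeps rising. Iron also shifts products from acetate towards ethanol, so keep the dose identical in any batches whose enzyme activities you compare.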